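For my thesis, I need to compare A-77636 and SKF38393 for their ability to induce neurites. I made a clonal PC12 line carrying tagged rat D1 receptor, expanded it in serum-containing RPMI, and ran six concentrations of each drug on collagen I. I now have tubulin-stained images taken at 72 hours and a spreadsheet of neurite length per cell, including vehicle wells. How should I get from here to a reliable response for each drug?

Each number in your spreadsheet arises from days of accumulated growth, driven by whatever reached the receptor. PC12 cells release dopamine, and D1-expressing derivatives extend neurites without added drug even after selection. Your vehicle wells were therefore probably stimulated too, and subtraction cannot recover a response that this background has masked. Compare them with untreated parental cells to gauge the problem, then repeat the experiment this way.

1. Expand and plate the clone with 10 µM haloperidol, enough to block D1 despite its preference for D2.
2. Wash thoroughly the following day, because residual haloperidol would oppose your agonists.
3. Move all assay wells into 10 µM reserpine and keep it there. This depletes stored dopamine, and without it spontaneous growth returns.
4. Add your drugs or vehicle, with 10 µM SKF81297 as a positive control for the cells' ability to respond.
5. At 72 hours, subtract mean length per cell in reserpine plus vehicle from each treatment value.

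Optimize the washes on a small plate first. These conditions come from single concentrations in one line and have not been validated for ranking potencies.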